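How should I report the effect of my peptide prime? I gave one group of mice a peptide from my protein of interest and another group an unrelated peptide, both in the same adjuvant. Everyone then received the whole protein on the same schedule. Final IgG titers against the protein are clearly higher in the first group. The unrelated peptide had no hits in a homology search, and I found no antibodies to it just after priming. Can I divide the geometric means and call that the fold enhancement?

Both of your groups received a peptide, so neither shows what the titer would have been without one. An unrelated peptide can itself lower the later response, by something like threefold, despite having no homology and provoking nothing detectable after priming. Your ratio would look the same whether your peptide helped or your control hindered. For now, report only that the groups differ.

Repeat with a concurrent adjuvant-only group, keeping the protein immunizations identical. Call the mean log10 titers T (test), C (unrelated peptide) and A (adjuvant only). Your present difference splits as T − C = (T − A) + (A − C). Estimate all three contrasts by ANOVA with Tukey intervals, and take 10^difference for fold changes.

Claim enhancement only if T exceeds both A and C. If T sits near A with C below, report suppression by the control. Wide intervals settle nothing. Also test your final sera against the control peptide, since antibodies to it can appear late.

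Evidence for this suppression is thin and its frequency unknown, so you can't simply divide your ratio by three.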